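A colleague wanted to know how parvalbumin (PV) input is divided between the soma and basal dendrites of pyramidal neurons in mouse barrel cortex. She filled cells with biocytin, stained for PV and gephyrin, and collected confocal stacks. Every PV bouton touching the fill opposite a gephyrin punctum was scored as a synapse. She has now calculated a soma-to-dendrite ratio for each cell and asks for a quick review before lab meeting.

Her ratios are probably too low. Gephyrin is undetectable at roughly a fifth to a third of somatic PV synapses but only about a tenth of dendritic ones, so her rule discards more at the soma. She should instead score PV boutons containing synapsin or VGAT that appose GABA-A receptor α1 on the filled cell. She should then measure missed synapses separately in each compartment, ideally against electron microscopy, subtract false positives, and divide each count by its own detection rate. Those rough fractions rest on limited evidence and cannot serve as corrections.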